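Picture twenty milligrams of cellulose, barely damp with a solution of an enzyme that splices sugar chains. Activity is low, and you might decide that the enzyme prefers soluble substrates. Yet a few percent albumin raises it sharply, probably by keeping the enzyme from being stranded on the fibres.

Now picture an electron microscope grid, its plastic film dotted with isolated cell structures. Microtubules touch them, apparently bound. But film blocked only in the cold can itself hold microtubules when warmed, creating chance contacts. In both cases, a solid's unplanned grip on protein gets read as biology.

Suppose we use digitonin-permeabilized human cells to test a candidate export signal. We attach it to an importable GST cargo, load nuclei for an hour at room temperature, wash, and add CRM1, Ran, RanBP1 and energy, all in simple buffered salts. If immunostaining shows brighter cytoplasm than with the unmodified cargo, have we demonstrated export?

We haven't, because we have our own fibres and film: the remains of the cytoplasm. Cargo can lodge there during loading and survive washing. A segment that merely made it stickier would pass for an export signal.

You could block with protein, as in those examples, and 1% BSA is a fair fallback. But limited evidence slightly favours 0.01% Triton X-100, a dose at which nuclei still accumulate cargo and shut out antibodies. Put it in both mixes. Check that anti-PARP, without further permeabilization, stains nuclei after 0.25% Triton but not after your complete assay. Then measure loss of nuclear cargo relative to DNA stain, and require that loss to depend on export factors.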